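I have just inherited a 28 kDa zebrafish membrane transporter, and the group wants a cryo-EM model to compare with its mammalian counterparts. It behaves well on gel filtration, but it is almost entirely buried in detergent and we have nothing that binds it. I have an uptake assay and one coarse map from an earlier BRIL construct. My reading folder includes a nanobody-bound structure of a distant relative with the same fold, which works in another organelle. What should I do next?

First I must see whether that nanobody grips mainly one short loop, because I could then move its epitope onto my transporter. The relative's different location does not matter. This could provide a rigid handle, whereas redesigned BRIL junctions might still bend and blur the helices.

My equivalent loop must be close in length, unconserved and tolerant of mutation. If it is essential, or the epitope spans several loops, I will stay with BRIL.

Otherwise I will overlay the models and replace the complete segment at points of backbone agreement, retaining register without linkers. Adjacent positions that support the loop or meet the nanobody will get the donor's residues too.

For bulk, I will put TC-Nb4's Fab-contacting framework residues into the nanobody, leaving antigen contacts intact, then add the universal NabFab and its elbow-stiffening nanobody. All four must coelute.

The approach is established for just one carrier, so my fold is a gamble. I will compare expression and uptake with wild type, examine pilot helix density, and check the overall conformation against the old map. The foreign loop stays out of my species comparison.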